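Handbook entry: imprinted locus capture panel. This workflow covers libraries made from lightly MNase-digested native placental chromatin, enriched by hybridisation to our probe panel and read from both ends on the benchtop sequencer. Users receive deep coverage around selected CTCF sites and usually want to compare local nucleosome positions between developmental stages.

Bound CTCF sites can yield nearly nucleosome-length DNA, which ordinary mononucleosome filters admit even after capture.

1. Map flanks with 162–188 bp inserts, because retained linker distinguishes those nucleosomes.
2. Exclude 138–161 bp, despite its 147 bp cores, because central fragments can reach this range.
3. Report 122–137 bp separately, since it may reflect factor or fragile nucleosomes.
4. Inspect length versus motif distance to confirm the cutoffs, as experience differs between labs.
5. Obtain H3 ChIP after light and heavier digestion and stage-matched CTCF ChIP, because length proves neither identity nor factor loss.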